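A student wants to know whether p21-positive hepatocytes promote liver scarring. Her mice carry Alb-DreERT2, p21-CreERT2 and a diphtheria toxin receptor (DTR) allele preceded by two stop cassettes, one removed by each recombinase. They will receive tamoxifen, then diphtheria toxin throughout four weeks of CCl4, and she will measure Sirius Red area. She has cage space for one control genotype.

**1. Which control should she breed?**

She should breed Alb-DreERT2;DTR littermates without p21-CreERT2 and give them identical tamoxifen, toxin and CCl4. Her report should state that the p21 driver's effects remain unmatched.

**2. Why not omit Alb-DreERT2 instead?**

Dre leaves most hepatocytes behind a single stop. If that stop leaks slightly, weeks of toxin can kill enough cells to cause fibrosis without Cre. Off-target killing is roughly population size × fraction recombined × probability of lethal leak, so the largest population is the first suspect. Controls lacking Dre escape this damage, making helpful ablation look weaker or neutral ablation look harmful. Withholding tamoxifen or toxin also hides it.

**3. How can she check her own line?**

The evidence is thin and leak is only a proposed cause, so she should pilot the schedule in Alb-DreERT2;DTR mice without CCl4, with and without toxin, measuring ALT, cell death and collagen. In the main experiment, she should score by zone. CCl4 mainly injures zone 3, so scarring in zones 1 and 2 deserves suspicion.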